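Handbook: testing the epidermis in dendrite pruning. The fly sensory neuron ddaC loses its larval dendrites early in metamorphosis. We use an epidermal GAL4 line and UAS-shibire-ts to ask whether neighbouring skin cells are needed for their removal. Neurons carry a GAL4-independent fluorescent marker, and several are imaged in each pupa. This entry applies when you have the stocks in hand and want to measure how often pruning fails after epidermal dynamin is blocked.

1. **Start three crosses on the same day.** Use driver × UAS-shibire, driver × background strain, and UAS-shibire × background strain, with the marker in all three. The driver-only cross matters most, because a UAS-only comparison blames shibire for any defect the driver stock causes. At the neuromuscular junction, repo-GAL4 can block dismantling about half the time or more unaided, enough to explain most of an apparent requirement. That estimate has little replication and may not carry over to epidermal lines. If vials are scarce, delay another tissue and keep this cross.

2. **Test a second epidermal driver alone straight away.** You need to know its baseline before relying on it as a replacement.

3. **Rear everything at 18°C and move white prepupae to 29°C together.** Temperature affects developmental speed and GAL4 activity as well as shibire.

4. **Score at one preset age, when normal pruning is complete.** Record attached dendrites and uncleared fragments separately, since their baselines may differ.

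5. **Subtract the higher control failure proportion from the experimental proportion.** Bootstrap whole pupae for the confidence interval, because neurons in one animal are not independent. The result is excess failure and does not give the fraction of pruning done by the epidermis.

6. **Backcross or replace a driver that often fails alone.** A high baseline leaves little room for an effect, however many pupae you image. With a baseline near zero, simply proceed.

7. **Repeat with an independent, low-baseline driver and check landmarks such as head eversion.** Agreement argues against a stock peculiarity, and normal timing argues against general delay.

8. **Include driver-only pupae when imaging earlier stages.** An epidermal abnormality that also appears in them cannot demonstrate a shibire effect. Even a clean result does not prove engulfment, because dynamin has other jobs.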